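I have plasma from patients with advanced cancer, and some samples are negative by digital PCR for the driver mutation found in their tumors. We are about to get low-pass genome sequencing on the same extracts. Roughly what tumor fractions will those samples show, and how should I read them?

They could range from zero to tens of percent. PCR checks a single site, so its sensitivity does not cap tumor fraction.

Also, ichorCNA can hover near 5% at low burden, even with 6× coverage and low-purity settings. In many datasets it instead drops beneath 3% or to zero, even when tumor DNA remains.

Measure your own floor with healthy samples kept out of the reference panel and independently known low-burden patient samples, which may score higher. Leave plateau values unquantified. Take values well above the floor seriously, and check them against tissue copy number.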